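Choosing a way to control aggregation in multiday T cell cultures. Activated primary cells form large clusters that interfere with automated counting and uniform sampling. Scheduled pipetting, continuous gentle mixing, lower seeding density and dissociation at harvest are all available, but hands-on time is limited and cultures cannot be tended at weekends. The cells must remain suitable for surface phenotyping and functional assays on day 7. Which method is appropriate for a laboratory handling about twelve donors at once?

I would use dissociation at harvest, combined with a moderate seeding density. Clustering is a normal part of T cell activation, and you only need single cells when you count or sample. This approach requires no weekend work and is easy to keep consistent across twelve donors.

1. Seed at about 0.5 million cells per mL with your usual stimulus and IL-2, typically 50 to 100 IU/mL. Keep the vessel and medium depth the same for all donors.
2. Schedule around the weekend. With a Tuesday start, you can split on Friday, feed on Monday and harvest on Tuesday. On Friday, dilute to about 0.25 million per mL in fresh medium with IL-2.
3. Before any count, pipette the whole culture 10 to 15 times with a P1000, or a serological pipette for flasks, avoiding foam. Sample immediately, because cells settle quickly.
4. At harvest, resuspend in the same way and remove any beads magnetically. If clusters remain, wash into calcium- and magnesium-free PBS with 2 mM EDTA and 0.5% BSA, leave for five minutes and pipette again.
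5. Check a few samples under the microscope and confirm that duplicate counts agree within about 10 to 15%. Filter only after dissociation, so you don't selectively discard clustered cells.
6. Wash back into complete medium and rest for an hour or two before functional assays, since EDTA interferes with adhesion and calcium signaling.

Stringy clumps that resist this usually contain DNA from dead cells. Treat them with DNase I at about 50 to 100 µg/mL for 15 minutes in medium without EDTA. Avoid trypsin, which can cleave surface markers.

Continuous mixing is better for large volumes or frequent sampling, but it changes oxygenation and cell contact. Over days it can also lower surface CD25 and ICAM-1 on activated CD4 cells, even with IL-2, which would shift your day 7 phenotype. This varies between culture systems, so compare both markers' intensities with static cultures from the same donors before adopting it. Scheduled pipetting adds labor for little benefit because clusters reform within hours, and very low seeding density can impair expansion. A 24-well layout with an adjustable multichannel pipette will save the most handling time.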